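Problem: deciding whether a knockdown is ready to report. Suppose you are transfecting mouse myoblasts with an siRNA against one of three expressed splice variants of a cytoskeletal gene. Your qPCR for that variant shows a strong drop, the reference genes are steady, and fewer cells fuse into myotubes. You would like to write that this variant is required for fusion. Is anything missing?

A reading like this comes from primers that amplify one variant, so it looks the same whether the other two rose, fell or held steady. In cultured mammary epithelial cells, siRNAs matching a single isoform can move the unmatched ones in either direction, generally less than the target, for unknown reasons. In myoblasts, treat that as a risk to check.

Check. Run qPCR for all three variants and a common region, testing at least two siRNAs individually against non-targeting and mock controls. Match the dose and timing of the fusion assay, and run three independent transfections in technical triplicate.

If the other variants move. A similar shift with every siRNA suggests a response to losing the target, so try rescue or depletion without RNAi. Shifts that differ suggest off-target activity, and the first things to try are less siRNA, additional siRNAs or seed-matched controls.

What to write. If both other variants remain within control variation, report selective mRNA knockdown under your conditions. If they drop as much as the target, report whole-gene knockdown. Otherwise, describe the altered ratio and say that the other variants may contribute to the fusion defect.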